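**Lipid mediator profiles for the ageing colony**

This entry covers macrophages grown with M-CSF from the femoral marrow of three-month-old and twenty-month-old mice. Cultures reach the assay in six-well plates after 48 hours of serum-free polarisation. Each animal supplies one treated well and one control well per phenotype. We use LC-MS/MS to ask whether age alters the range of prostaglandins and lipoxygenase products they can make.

These macrophages come from mouse marrow, so the familiar ionophore pulse (A23187, 2.5 µM, 15 minutes) may reveal too little of their capacity to expose an age effect.

1. Choose sterile-filtered Staphylococcus aureus-conditioned medium, because it typically drives the COX and 5-, 12- and 15-LOX pathways much harder. Reserve one lot for both ages, as potency can vary.
2. Change wells to 1.5 mL PBS with 1 mM calcium chloride. Add 15 µL conditioned medium, or uninoculated broth to control for broth effects, and leave for 3 hours at 37 °C.
3. Quench supernatants in 3 mL ice-cold methanol, with deuterated standards to correct for losses. Precipitate protein at −20 °C for over 2 hours, then spin, acidify and extract on C18.
4. Compare ages within each sex, because female cells may yield roughly three to five times more.
5. Verify the first plates, since the advantage is not seen in every laboratory. Look for viable cells, a clean cell-free stimulus blank and protein-normalised amounts clearly above broth controls. Titrate dose and duration if induction or survival is poor.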